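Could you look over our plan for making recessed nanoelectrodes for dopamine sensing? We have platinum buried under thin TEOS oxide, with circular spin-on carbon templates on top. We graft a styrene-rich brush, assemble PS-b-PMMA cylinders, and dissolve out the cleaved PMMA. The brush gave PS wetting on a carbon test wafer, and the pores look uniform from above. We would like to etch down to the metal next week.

Your brush was qualified on carbon, but your templates end on TEOS, which may still attract PMMA. Between PS-wetting walls, that surface pulls down a separate PMMA layer, and the tethered PS seals each pore with tens of nanometers of polymer.

First, anneal a lamellar PS-b-PMMA film, 1.25 periods thick, on brushed TEOS. Holes like those on bare oxide warn of plugging. Next, section a developed template for TEM. Finally, size a directional oxygen etch to the measured residue, with overetch, before opening the oxide. Otherwise your electrodes may stay insulated.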